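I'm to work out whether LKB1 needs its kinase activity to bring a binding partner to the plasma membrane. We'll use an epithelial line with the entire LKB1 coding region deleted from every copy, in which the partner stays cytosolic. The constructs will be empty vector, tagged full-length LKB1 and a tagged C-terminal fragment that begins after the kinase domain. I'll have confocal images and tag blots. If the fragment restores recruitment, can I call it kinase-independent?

My first thought is whether the rescuing protein could still phosphorylate anything. That question matters with a point mutant such as K78I, which is described as dead yet reportedly has about 10% of normal activity. With that allele, I would need inactive D194A before crediting anything to scaffolding.

Here, though, the fragment contains no kinase domain, and the host has no LKB1 gene to supply one. These cells will have no LKB1 catalysis at all. The ordinary logic of a rescue experiment applies, and the three planned lines are enough.

1. I'll transduce the knockout cells with each construct in the same lentiviral backbone, using an EF1a promoter and a multiplicity of infection below 1, and select them in parallel.
2. I'll use the planned tag blots to choose populations with comparable amounts of fragment and full-length protein, so that I am comparing like with like.
3. I'll plate all three lines at equal density, stain them together for the partner and a membrane marker, and image them with identical settings.
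4. With the sample names hidden, I'll outline the membrane using the marker and divide the partner's background-subtracted membrane intensity by its cytosolic intensity for each cell.
5. I'll average within each independent experiment and compare the lines using those averages. Empty vector sets the floor, and full-length LKB1 has to restore recruitment for the comparison to mean anything.
6. I'll express the fragment's rescue as (fragment − empty vector) / (full length − empty vector), using the mean ratios.

The claim will concern recruitment, since that is what I am scoring. If both the full-length protein and the fragment return the partner to the membrane, I'll write that recruitment does not require LKB1 kinase activity and that the C-terminal region is sufficient for it.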